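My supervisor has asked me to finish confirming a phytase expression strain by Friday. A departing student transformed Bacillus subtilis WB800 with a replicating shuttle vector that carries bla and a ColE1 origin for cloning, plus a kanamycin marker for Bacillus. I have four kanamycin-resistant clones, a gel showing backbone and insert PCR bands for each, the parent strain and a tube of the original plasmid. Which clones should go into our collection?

The host changes what I need. WB800 already has pBR322-derived bla, ColE1 origin, partial tetA and cat in its chromosome. The backbone bands therefore tell me nothing, and vector recombined into that region could explain both the resistance and the insert bands.

With no time to move to a clean host like KO7, I will miniprep all four and the parent after lysozyme treatment (1 mg/mL, 37 °C, 30 minutes). I will run everything uncut and digested against the original. Only clones showing free plasmid and every predicted fragment, unlike the parent, get banked.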